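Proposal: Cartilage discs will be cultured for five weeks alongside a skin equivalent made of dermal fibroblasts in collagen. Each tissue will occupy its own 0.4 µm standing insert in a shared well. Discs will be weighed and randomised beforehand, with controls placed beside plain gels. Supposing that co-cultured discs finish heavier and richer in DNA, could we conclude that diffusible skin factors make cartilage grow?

Review: Unequal starting size would be most readers' concern, but weighing and randomising deal with that. Mine is that a bulk measurement follows long residence near migratory cells. Totals carry no record of origin, so material that moves in is counted as growth.

A coat of dermal cells would add both weight and DNA to a disc. You could obtain exactly the proposed result without one chondrocyte dividing, and even real cartilage growth might have been prompted by contact.

As written, you could conclude only that co-culture increased those totals. Separate 0.4 µm inserts do not guarantee separation: skin-model fibroblasts can appear next door within roughly three weeks and bury specimens in cells and matrix. This is not found consistently across laboratories, and the path is unknown, so it needs testing here.

Please use male fibroblasts with female cartilage. Fix spare wells at weeks two and three, staining the floor and both membrane faces for nuclei. Image the final discs before rinsing, and test them for a Y-chromosome marker without trimming their surfaces, alongside skin equivalent and unexposed cartilage. Then state how many wells were positive, and whether the gain persists in the remainder.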